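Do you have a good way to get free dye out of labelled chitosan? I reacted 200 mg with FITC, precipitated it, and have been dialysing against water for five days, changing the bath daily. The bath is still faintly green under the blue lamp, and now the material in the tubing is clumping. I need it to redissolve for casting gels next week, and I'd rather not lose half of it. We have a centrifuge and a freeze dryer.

I'd switch to centrifuge washes. Chitosan is insoluble near neutral pH, so the clumping is expected and should be reversible, but the clumps trap dye and make water dialysis slow.

1. Transfer everything into about 40 mL of 1% acetic acid, rinsing the tubing with it. Stir in the dark until dissolved, overnight if necessary.
2. Add 0.5 to 1 M NaOH dropwise to pH 9, which precipitates chitosan while keeping free dye soluble.
3. Spin at about 4,000 g for 15 minutes. Keep cloudy supernatants and spin them again, since fines are the main loss.
4. Resuspend thoroughly in 70% ethanol and spin, repeating in the same tube until the supernatant is no longer fluorescent. Check samples at pH 8 to 9, because acid suppresses fluorescein emission. If the signal plateaus, redissolve and precipitate once more.
5. Rinse with water, dissolve in minimal 0.5% acetic acid and freeze dry. The acetate salt redissolves more readily than the dried free base.

Allow three to four days, and test a few milligrams in your casting solvent. The product should stay yellow to orange.

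If it pellets poorly, dialyse the dissolved material against 0.1% acetic acid for two or three days, changing twice daily. If time runs short, skip drying and cast from solution, drying one aliquot to find the concentration.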